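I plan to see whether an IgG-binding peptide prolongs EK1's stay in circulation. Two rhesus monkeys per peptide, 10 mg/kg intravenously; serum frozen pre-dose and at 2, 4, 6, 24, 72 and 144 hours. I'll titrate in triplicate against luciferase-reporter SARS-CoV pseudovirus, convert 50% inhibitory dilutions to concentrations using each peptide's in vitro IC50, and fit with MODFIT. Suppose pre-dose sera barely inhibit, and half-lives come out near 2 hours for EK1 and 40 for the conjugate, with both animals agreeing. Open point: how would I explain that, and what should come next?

The concentrations are inferred from antiviral activity, so serum effects or IgG binding could make the in vitro IC50 an imperfect conversion factor. However, a constant error shifts every concentration proportionally and leaves the log-linear slope, and hence the half-life, unchanged. Endogenous IgG stays essentially constant, and the pre-dose sera show little background inhibition. Active fragments could contribute, but small ones that had lost the IgG-binding segment should clear quickly, like EK1. None of this plausibly creates a twentyfold difference.

I would conclude that the conjugate keeps active inhibitor circulating roughly twenty times longer. Free EK1, at about 4–5 kDa, is readily filtered by the kidneys and degraded. Binding to IgG should prevent filtration, offer some protection from proteases and possibly allow FcRn recycling. The 2–6 hour samples cover EK1's decline, and 144 hours spans over three conjugate half-lives, although two animals per group make the values approximate.

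Next I would test repeat dosing for tolerability and anti-peptide antibodies, measure airway exposure, and ask whether the longer persistence extends protection in an animal model.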